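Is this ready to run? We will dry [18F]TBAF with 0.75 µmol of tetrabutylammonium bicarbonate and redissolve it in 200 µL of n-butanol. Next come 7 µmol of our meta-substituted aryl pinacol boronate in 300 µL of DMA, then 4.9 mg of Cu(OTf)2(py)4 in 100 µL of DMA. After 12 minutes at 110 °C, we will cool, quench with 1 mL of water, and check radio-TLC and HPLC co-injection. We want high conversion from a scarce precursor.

Reading through the additions, I see that the reagent that mediates the coupling arrives last, and so meets both reactants simultaneously. Such a reagent sometimes performs best when it has already bound one of them. Leaving it until the end skips that preparation, even though every quantity on the sheet is correct.

Your copper gets no time with fluoride alone, and the complex those two form is probably what makes the subsequent reaction with boronate easier. At 7 µmol you could lose about half the attainable conversion, then conclude that you must spend more of your scarce compound.

Make one edit before running it. Once the fluoride is dissolved in butanol, add only the copper solution and stir for 5 minutes at room temperature. Add the boronate afterwards, and carry on with your heating, quench and analysis. Five minutes is a working value, and the size of the benefit isn't established across substrates, so include replicates in your original order for comparison. Keep the precursor at 7 µmol until you have seen what the pre-stirred reactions give.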